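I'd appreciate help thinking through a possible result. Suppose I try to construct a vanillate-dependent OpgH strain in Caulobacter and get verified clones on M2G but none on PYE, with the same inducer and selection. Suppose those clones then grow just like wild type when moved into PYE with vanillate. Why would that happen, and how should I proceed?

That pattern does occur with engineered OpgH strains: PYE can support the finished strain while failing to yield it during construction. The reason has not been established. PYE's low osmolarity might matter, or slower growth in M2G might help cells survive construction, but both are guesses, so don't assume that salting PYE will fix it. Repeat the comparison alongside a neutral control, genotyping about 24 colonies per medium. If the advantage holds, make this strain and its derivatives in M2G at 30°C with vanillate, and use liquid PYE with vanillate for routine growth.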